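Does a shared growth medium make a fair contest? Soil bacteria screened for iron-binding compounds on succinate alone can seem unproductive, although some make plenty on glucose. Strains differ in their preferred food, so the ranking partly records whom the chosen conditions happen to suit.

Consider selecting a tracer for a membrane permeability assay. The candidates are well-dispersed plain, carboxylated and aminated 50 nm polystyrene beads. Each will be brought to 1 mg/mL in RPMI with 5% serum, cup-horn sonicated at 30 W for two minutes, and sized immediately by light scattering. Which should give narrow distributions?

Three different materials face a single preparation, and any that it suits poorly will be underrated. The beads correspond to the strains, and sonication to succinate. Analogy cannot pick the loser, but these beads' behaviour is known: expect narrow distributions for plain and carboxylated beads, and aggregates for aminated ones. Since their zeta potential nearly vanishes in medium, they might be rejected as incompatible with serum.

However, sonication itself causes this early aggregation, by an unknown mechanism. Vortexed aminated beads are mostly single at first. Measure a vortexed aliquot beside the sonicated one and a medium blank, looking for a polydispersity index near 0.2. If only the sonicated aliquot broadens, omit sonication and judge that tracer freshly vortexed.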